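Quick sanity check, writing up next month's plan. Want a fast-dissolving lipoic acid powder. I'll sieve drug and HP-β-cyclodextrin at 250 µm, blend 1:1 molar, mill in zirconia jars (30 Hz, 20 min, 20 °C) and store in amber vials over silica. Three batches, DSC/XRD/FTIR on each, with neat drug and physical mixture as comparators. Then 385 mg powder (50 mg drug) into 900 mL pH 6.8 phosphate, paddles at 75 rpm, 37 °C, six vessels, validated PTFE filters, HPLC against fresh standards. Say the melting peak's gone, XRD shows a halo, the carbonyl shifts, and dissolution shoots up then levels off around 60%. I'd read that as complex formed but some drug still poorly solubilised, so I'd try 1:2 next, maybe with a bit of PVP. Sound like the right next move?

Fully dissolved, 50 mg in 900 mL gives about 0.056 mg/mL. Lipoic acid dissolves in water at roughly a few tenths of a milligram per millilitre or more, and with a pKa near 4.8 it is about 99 percent ionised at pH 6.8, which raises its solubility much further. The buffer easily absorbs a quarter of a millimole of acid. Even uncomplexed drug should therefore dissolve completely, making a solubility ceiling at 60 percent implausible.

The dose arithmetic holds, since 50 mg of drug and 335 mg of cyclodextrin are close to equimolar. Validated filters and fresh standards make adsorption or calibration errors unlikely. Coning is also a weak explanation with such a soluble carrier at 75 rpm, and slowly dissolving particles would give a continuing rise. A sharp plateau suggests that only about 30 mg of intact drug was available.

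Milling could account for the missing portion. Lipoic acid melts near 60 °C, and its strained disulfide ring readily opens and polymerises with heat or mechanical stress. Twenty minutes at 30 Hz can warm a jar by some tens of degrees despite a nominal 20 °C, with hotter impact points. The resulting polymer would dissolve poorly and be absent from the monomer HPLC peak. Amber vials and silica cannot undo that damage.

The solid-state results would not exclude this. Polymerisation can also remove the melting peak, produce a halo and shift the carbonyl by changing hydrogen bonding. Neither unmilled comparator experiences the same stress. Extra cyclodextrin or PVP might incidentally protect the drug, but would be chosen on the wrong diagnosis.

Hold off on 1:2 and PVP, and first assay intact lipoic acid in the milled powder against the physical mixture, using organic extraction and the existing HPLC method. Recovery near 60 percent would point to processing loss, while full recovery would redirect attention to the dissolution test. Limited solubility is very unlikely, and polymerisation is the most probable risk, though unproven.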